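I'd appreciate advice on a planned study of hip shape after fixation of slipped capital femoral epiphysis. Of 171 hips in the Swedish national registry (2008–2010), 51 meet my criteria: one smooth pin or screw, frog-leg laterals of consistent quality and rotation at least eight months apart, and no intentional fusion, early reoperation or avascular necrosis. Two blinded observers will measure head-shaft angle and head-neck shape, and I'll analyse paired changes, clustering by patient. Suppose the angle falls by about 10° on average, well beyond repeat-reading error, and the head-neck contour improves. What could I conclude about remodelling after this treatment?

Remodelling after fixation occurs as bone is resorbed from the prominent anterosuperior metaphysis and laid down posteroinferiorly, aided by any remaining growth. Paired frog-leg laterals capture this by comparing each hip with itself. Consistent rotation matters because a change in projection can mimic a change in shape, and the interval must be long enough for the bone to respond.

Keeping only 51 of 171 hips does raise the question of selection, since age and slip severity can influence how much a hip remodels. However, differences between patients cannot by themselves create a change within a hip. To produce a false improvement, your criteria would have to favour pairs that happened to look better at follow-up, and you are not selecting on the measured change. The treatment criteria define the group you want to study, while the radiographic criteria make measurement possible. Fusion, reoperation and necrosis would each alter shape by a different process. A different mix of ages and severities could shift the average, which would matter if you claimed 10° for every slip in the registry, but it would not undo the finding in these hips.

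You could therefore conclude that the proximal femur remodels appreciably after uncomplicated fixation with a single smooth pin or screw. In your cohort, the head-shaft angle improved by about 10° on average, accompanied by a better head-neck contour. The change exceeds reading error, was assessed by two blinded observers and appears in two aspects of shape, while clustering accounts for patients who contribute both hips.

Report the mean change with its confidence interval and follow-up time, alongside the usual inclusion flow and baseline ages and angles. A suitable sentence would be: "Hips with an uncomplicated course after this fixation showed radiographic remodelling, with a mean reduction in head-shaft angle of about 10° and improved head-neck shape."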